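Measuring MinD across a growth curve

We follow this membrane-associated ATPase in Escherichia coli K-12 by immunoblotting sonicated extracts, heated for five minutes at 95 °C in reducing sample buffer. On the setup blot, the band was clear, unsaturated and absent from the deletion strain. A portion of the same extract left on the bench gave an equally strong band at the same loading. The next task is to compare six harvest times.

1. Keep the 95 °C step. Heating is a concern when a membrane-associated target is new or its band is missing, because even small, soluble examples can lose their signal on boiling. Here the bench portion and the heated portion matched, so heat is not costing signal and no further temperature test is needed.
2. Sonicate all six harvests on ice with protease inhibitors, and measure total protein. Consistent extraction keeps handling differences from looking like regulation.
3. Add reducing sample buffer, heat for the usual five minutes, and load equal protein amounts on one gel. This gives every time point the same transfer and antibody incubation.
4. Include the deletion extract and a twofold dilution series of pooled samples. The first confirms the identity of the band, and the second defines the linear range.
5. Subtract background, divide each MinD signal by the total protein stain for its lane, and express it relative to the first harvest. Differences that recur in independent cultures can be read as changes in abundance.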